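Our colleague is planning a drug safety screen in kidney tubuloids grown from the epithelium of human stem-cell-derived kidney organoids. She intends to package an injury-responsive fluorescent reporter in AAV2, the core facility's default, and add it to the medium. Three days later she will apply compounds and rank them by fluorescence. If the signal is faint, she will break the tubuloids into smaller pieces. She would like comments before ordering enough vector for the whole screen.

The most consequential change is to plan around AAV6. In human stem-cell-derived kidney organoids, AAV2 added to the medium gives weak labelling and AAV9 virtually none, while the same dose of AAV6 gives broad fluorescence by 72 hours. The difference may reflect receptor use. In this screen, cells without the reporter would stay dark when injured, so a damaging compound could look safe.

Her fallback is unlikely to rescue AAV2. Even in flat epithelial outgrowths, it labels only around a tenth of cells, where AAV6 labels nearly all. Poor penetration alone cannot account for that.

Her tubuloids are grown in their own way and need not behave identically, so I recommend the following pilot.

1. Obtain small amounts of AAV6 and AAV2 with the same constitutive GFP cassette. The injury reporter is unsuitable for this step, because healthy cells should be dark even when transduced.

2. Count the cells in a spare well, and add each vector to a few wells at 100,000 vector genomes per cell. For 20,000 cells, that is two billion vector genomes. Treat this as a serviceable starting dose, and keep some wells free of vector.

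3. Image at 72 hours and about a week with fixed settings. Check viability and injury markers too, since stress from the vector would confound the screen.

4. Section and co-stain for the tubular cell types of interest. A bright tubuloid does not show that all of them are labelled.

5. Make a small batch of the injury reporter in the better serotype, and confirm that a known kidney-damaging drug raises its signal above that of vehicle.

She should shelve the fragmentation and the bulk AAV2 order, and buy the screening batch as AAV6 once it shows clearly better coverage, healthy cells and a working injury response.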